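In phase-separation capture of RNA-binding proteins, mild formaldehyde recovers much more protein than 254 nm UV at 400 mJ/cm². This holds on blots from cultured human HEK293T cells, with peroxidase proximity labeling, TRIzol separation and about 50 million cells per sample. With either crosslinker, recovery of known binders depends on RNase digestion, which releases them from the interphase, and the abundant non-binders histone H3 and actin are not enriched. Choosing UV by habit to keep the capture clean therefore costs yield, with no gain in specificity on these markers.

**How should I crosslink?**

For discovery, use 0.1% formaldehyde for 10 minutes at room temperature, then quench with 125 mM glycine for 5 minutes. If you use peroxidase labeling, do the 1-minute labeling before fixation. This order better excludes at least one protein from another compartment.

**Does the extra protein bind RNA directly?**

The reason for the gap is unproven. UV may simply crosslink less of the RNA-bound protein, but formaldehyde could also capture partners through protein–protein links, and their recovery could depend on RNase too. Formaldehyde capture alone does not establish direct contact.

A workable way to confirm important hits is to repeat the capture with 254 nm UV at 400 mJ/cm², alongside an uncrosslinked control. At least some formaldehyde hits are recovered with UV, but its low yield means that a negative result does not rule out binding.

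**Where does this apply?**

Formaldehyde capture works in the nucleus, nucleolus and cytosol, and at the ER and outer mitochondrial membranes. Proteins with RNA recognition motifs generally gain less from it and can come through without crosslinking, so discovery cutoffs set against an uncrosslinked control can discard true binders. Phase separation itself also enriches glycoproteins. Removing annotated ones from hit lists is workable, though it discards any that truly bind RNA.

The advantage over UV is unproven across the whole proteome, at low input, at other doses and in other cells or tissues. If your material or doses differ, start with formaldehyde but check before scaling up.

**How do I check my own samples?**

Split one sample at your intended input between formaldehyde, UV and no crosslinking. Process each with and without the RNase release step. Blot equal shares of the final organic phases, beside starting lysate, for histone H3, actin and a known binder lacking an RNA recognition motif. If formaldehyde gives the strongest binder signal, that signal needs RNase and the non-binders stay out, use formaldehyde for discovery and confirm key hits with UV. Otherwise, use UV if its signal is clean and sufficient, or adjust crosslinking and extraction before scaling up.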